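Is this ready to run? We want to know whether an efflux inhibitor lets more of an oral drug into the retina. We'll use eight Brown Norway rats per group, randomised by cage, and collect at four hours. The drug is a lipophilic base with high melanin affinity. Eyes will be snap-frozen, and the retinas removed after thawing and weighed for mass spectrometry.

I'd question one thing, which is that your preservation step seems chosen on the assumption that anything harsher would lose the analyte. What sounds destructive often leaves a readout standing. Microscopists meet this when detergent-treated vesicle material, dyed and intended as a blank, lights up cells nearly as well as untreated material does, for reasons still unknown.

By freezing instead of fixing, you get layers that part badly. Adhering pigment will push your retinal values up, and if the inhibitor increases drug in the pigment epithelium, you could report improved retinal entry where there is none.

Briefly fixed eyes separate more cleanly and lose far less drug than you'd expect from diffusion. Why is unclear and few drugs have been checked, but pigmented eyes read roughly the same as fresh ones. Albinos can read a third to a half lower, so keep your strain.

Take aqueous and vitreous before enucleation, then give each globe 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature before peeling. Ahead of the main run, check the separation by histology, and compare drug in the whole posterior wall of fixed and fresh eyes from the same animals.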